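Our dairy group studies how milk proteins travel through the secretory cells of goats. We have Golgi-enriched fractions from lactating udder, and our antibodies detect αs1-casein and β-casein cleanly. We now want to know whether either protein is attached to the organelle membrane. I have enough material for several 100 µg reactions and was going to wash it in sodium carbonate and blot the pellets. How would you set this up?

Use saponin in a near-neutral buffer that takes casein micelles apart. Carbonate can leave soluble contents behind in organelles packed with casein, even when supplemented with saponin, DTT and 1 M KCl. Some of those leftovers float with membranes, so adding a gradient would not rescue your interpretation.

Keep everything at 4°C with protease inhibitors. Dilute each 100 µg portion five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes, spin for an hour at 110,000 g and save the supernatant. Wash the pellet for 15 minutes in 10 mM HEPES pH 7.4 and spin again. Resist adding more Tween, since 1% strips some bound αs1-casein.

The preference for this buffer comes from qualitative rat blots, so validate it in goat beside carbonate-treated and unpermeabilised portions. Calnexin should stay with the membranes, and virtually all the luminal marker protein disulfide isomerase should leave. Only then interpret the retained caseins.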